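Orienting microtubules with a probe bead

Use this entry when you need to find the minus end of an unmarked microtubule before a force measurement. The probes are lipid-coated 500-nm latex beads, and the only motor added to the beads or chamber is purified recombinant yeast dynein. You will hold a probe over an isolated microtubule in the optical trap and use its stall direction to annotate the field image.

One placement is enough for this job. Direction becomes an incomplete guide to a bead's motors when it is loaded from a mixture. Lipid-coated beads with rat brain or Dictyostelium motors usually pull one way while in place, yet many reverse after release and return. Our probes have only dynein. There is no opposing motor to sit elsewhere on the surface or be excluded by the engaged team, so lifting and retesting has nothing to uncover.

1. Trap a free probe and note its resting position, because displacement is measured from the trap center.
2. Lower it onto the microtubule once, so that dynein can engage.
3. Record a few clear runs ending in stalls, because sustained displacement distinguishes pulling from thermal motion.
4. Read the direction of the slow outward movement, because the rapid return is the trap drawing the detached bead back.
5. Mark the end toward which the bead pulls as minus, since dynein walks that way, and proceed to the force measurement.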